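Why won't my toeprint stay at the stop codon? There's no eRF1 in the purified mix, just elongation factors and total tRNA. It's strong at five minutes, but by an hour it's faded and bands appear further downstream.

Your ribosomes are most likely reading through the stop codon. Without eRF1, nothing competes for the empty A site, so a near-cognate aminoacyl-tRNA from the total tRNA eventually gets accepted. Elongation then resumes until the next stop or a codon whose tRNA is scarce. Even a slow error rate can empty the site over an hour. This does not happen in every purified system, so confirm it in yours with the test below.

The simplest fix is to use the complexes at five to ten minutes. If you need them for longer, chill them and remove factors and free tRNA through a sucrose cushion or gradient. For toeprinting alone, add cycloheximide once they reach the stop, since elongation can otherwise continue during primer extension. You can also use UAA, generally the least leaky stop (though any of the three can be read through), avoid C immediately after it, and titrate free magnesium down towards 1 to 2.5 mM, checking that elongation still works. Excess polyamines encourage miscoding too.

To confirm the cause, split a reaction at five minutes, add cycloheximide to half, and toeprint both at 15, 30 and 60 minutes beside a sequencing ladder. Readthrough should be suppressed by the drug, and the untreated sample will probably accumulate a band about 16 nucleotides downstream of the first base of the codon preceding the next in-frame stop. If the new bands persist with the drug, consider ribosomes sliding after the peptidyl-tRNA has hydrolysed, and check for intact peptidyl-tRNA on a neutral gel. Include an mRNA-only lane incubated for the hour, because a lost toeprint can uncover ordinary reverse transcriptase stops.

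For a lasting stall, add catalytically inactive eRF1, such as the AGQ mutant, which occupies the A site without releasing the peptide. Expect the toeprint to move forward by one or two nucleotides as the mRNA compacts. If the A site must stay empty, use a short reading frame and supply only the individual charged tRNAs it needs, choosing ones that are not near-cognate to your stop.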